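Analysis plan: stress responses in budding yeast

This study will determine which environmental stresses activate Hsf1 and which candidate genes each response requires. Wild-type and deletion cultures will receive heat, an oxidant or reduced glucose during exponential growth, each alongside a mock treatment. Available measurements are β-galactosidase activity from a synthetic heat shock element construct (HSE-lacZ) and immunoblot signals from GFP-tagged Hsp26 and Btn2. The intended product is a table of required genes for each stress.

Reporters will be qualified separately for each stress before any mutant is scored. Strong heat induction is insufficient, because HSE-lacZ may register peroxide and largely miss glucose starvation, whereas the tagged proteins may show the converse. A rule requiring both types to agree could therefore exclude both stresses.

All three reporters will be built in every background and piloted in wild type across doses and times. Fold induction will equal treated signal divided by matched mock signal, using activity per milligram of protein or band intensity relative to actin. Each stress will be assigned the reporters it reproducibly induces. One responding reporter will establish a candidate, and a uniformly flat panel will be recorded as no activation detected.

Attribution to Hsf1 will require loss of induction when the promoter's HSEs are mutated. Deletions will be evaluated with the assigned reporter, with a second stress demonstrating that it remains functional.

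Support for these reporter preferences is limited and inconsistent between laboratories, so the analyst must verify each assignment against the pilot.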